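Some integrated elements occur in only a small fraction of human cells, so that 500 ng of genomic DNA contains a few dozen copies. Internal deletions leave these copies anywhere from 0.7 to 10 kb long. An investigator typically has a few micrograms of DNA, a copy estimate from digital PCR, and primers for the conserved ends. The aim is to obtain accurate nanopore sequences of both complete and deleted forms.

Amplify all lengths together in short, purified rounds.

Pre-amplify 500 ng for six cycles with LongAmp Taq and outer primers, then clean with 1.0× beads. Add unique molecular identifiers (UMIs) and universal tails in two nested cycles. Clean with 0.9× beads in buffer favoring fragments above 1.5–2 kb.

Now run four rounds of ten cycles with universal primers, extending for ten minutes at 65°C. Between rounds, clean with 1.0× beads, elute in 30 µl, and transfer 10 µl into fresh mix. Expect enough DNA for ligation, with bands across the whole range.

Compounding guessed efficiencies over forty cycles predicts overwhelming short products and encourages wasteful fractionation. That calculation ignores the renewal of reagents and removal of primer artifacts, which probably sustain long templates, although the mechanism is unproven.

Build consensuses by UMI pair, discard chimeras, and merge similarly sized sequences above 99.5% identity. Run about six reactions, expecting to recover roughly one copy in eight. Compare lengths with limiting-dilution products, and fractionate only if long forms are missing. A preserved range does not establish unbiased abundance.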